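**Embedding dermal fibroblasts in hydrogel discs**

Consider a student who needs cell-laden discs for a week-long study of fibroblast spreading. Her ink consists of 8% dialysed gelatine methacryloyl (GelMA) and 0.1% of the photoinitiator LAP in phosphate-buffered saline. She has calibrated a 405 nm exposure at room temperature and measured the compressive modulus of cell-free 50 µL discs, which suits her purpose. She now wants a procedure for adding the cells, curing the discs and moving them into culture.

Read the ingredient list for a small toxic monomer first, because this decides how the cells should be handled. When an ink contains a comonomer such as N,N-dimethylacrylamide (DMA), most of it can remain free after a short exposure has set the gel. DMA is far more harmful to warm cells, so such gels are cured and washed at about 4 °C before being warmed.

This ink contains only GelMA, initiator and buffer. Its reactive groups are attached to large gelatine chains, and dialysis has removed the small by-products of synthesis. With no toxic comonomer to wash out, the ordinary procedure is appropriate.

1. Dissolve the GelMA and LAP in warm buffer, protected from light, and bring the solution to 37 °C.
2. Harvest the fibroblasts just before use, and suspend them gently in the ink.
3. Pipette 50 µL into each mould. Keep the interval between casting and illumination the same for every batch.
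4. Cure at room temperature with the calibrated exposure. Include a cell-free disc, and confirm that it remains intact after an hour at 37 °C.
5. Rinse the discs in warm medium, replace the medium and transfer them to the incubator.
6. Stain separate discs for live and dead cells on days 0, 1 and 7, and record spreading. The later samples matter because an immediate stain cannot reveal delayed death.

Chilling would offer no established protection here, and it could change the material. GelMA of this concentration tends to form a stiffer gel when cooled before curing with LAP. The student would have to standardise the chilling time and measure the modulus again, and the altered stiffness might affect the spreading she wants to observe. She should therefore keep the room-temperature cure that she has already characterised.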